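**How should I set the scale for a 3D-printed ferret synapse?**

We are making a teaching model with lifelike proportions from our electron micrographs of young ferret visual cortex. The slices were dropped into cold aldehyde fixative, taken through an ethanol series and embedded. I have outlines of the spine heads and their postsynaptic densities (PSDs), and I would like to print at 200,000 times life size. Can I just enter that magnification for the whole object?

**Best answer**

That would reproduce the embedded spine, whose proportions may have changed. Immersion fixation followed by routine dehydration can take roughly a fifth off head diameter and leave the PSD alone. Your PSD would cover too much of the head, and no overall scale setting can fix that.

First enlarge only the head by 1.22 along each axis, which gives 1.81 times the volume. Redraw the PSD at its original size, and keep the neck out of this adjustment. Then apply your magnification. A head measured at 0.50 µm prints at 12.2 cm, while a 0.30 µm PSD prints at 6 cm.

Those are tentative mouse values, and results differ among labs, so label the print as an estimate until you have checked them in ferret. To do so, divide fresh tissue between your protocol and high-pressure freezing with freeze-substitution, and outline around 300 random heads from each. Find the fixed-area multiplier giving the lowest χ² between distributions, confirm that they overlap throughout, and take its square root. Check PSD lengths separately.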